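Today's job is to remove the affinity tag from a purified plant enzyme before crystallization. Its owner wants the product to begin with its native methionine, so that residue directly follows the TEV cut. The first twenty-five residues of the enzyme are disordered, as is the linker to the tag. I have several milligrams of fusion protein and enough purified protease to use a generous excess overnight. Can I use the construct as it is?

Methionine after the cut becomes a problem when cleavage is already slow, as it can be in cells when the site abuts a folded domain. There I would keep glycine and add a charged spacer. Here, twenty-five disordered residues separate the site from the fold, and I can supply plenty of enzyme, so the in vitro tolerance for methionine should apply. I will set up the normal overnight digest, check completion on a gel beside undigested protein, and remove the tag and protease as usual.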